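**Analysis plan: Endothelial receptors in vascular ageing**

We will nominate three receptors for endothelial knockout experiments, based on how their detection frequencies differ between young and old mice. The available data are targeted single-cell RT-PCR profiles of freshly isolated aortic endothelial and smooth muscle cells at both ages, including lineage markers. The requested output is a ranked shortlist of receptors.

The ranking depends on which cells count as endothelial. Trace Myh11 may appear in all of them, so requiring its absence could eliminate our sample. Because evidence for this is limited, we will first plot candidates against smooth muscle at each age. The midpoint of their median Myh11 Ct values will be the cutoff, provided it occupies a clear gap. Cdh5-positive cells with later or undetected Myh11 will qualify, supported by Gpr116 and Eltd1 expression and low or absent Lgr6 and Mrgprf. Shortlisted receptors must withstand two-cycle cutoff shifts and must not track residual Myh11.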